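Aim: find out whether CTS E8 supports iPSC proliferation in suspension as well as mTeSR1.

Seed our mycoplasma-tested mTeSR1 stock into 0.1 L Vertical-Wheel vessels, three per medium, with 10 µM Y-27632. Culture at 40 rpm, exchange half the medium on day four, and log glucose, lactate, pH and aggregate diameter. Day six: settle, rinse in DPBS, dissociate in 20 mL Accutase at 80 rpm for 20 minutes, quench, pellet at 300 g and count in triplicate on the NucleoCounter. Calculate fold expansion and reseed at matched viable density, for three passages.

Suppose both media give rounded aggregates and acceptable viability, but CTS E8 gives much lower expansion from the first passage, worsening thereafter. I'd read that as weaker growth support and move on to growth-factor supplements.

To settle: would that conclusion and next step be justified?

Your fold expansion measures the cells that grew and then survived settling, rinsing, dissociation and pelleting. It compares growth fairly only if both media give similar recovery, and identical handling does not guarantee that. mTeSR1 contains abundant albumin, whereas E8 is very low in protein. If you quench in the respective media, E8 cells may be lost more readily to plastic and resuspension. Even with a common quench, their aggregates may tolerate twenty minutes of stirred Accutase differently. Acceptable viability offers little reassurance, because disintegrated or discarded cells never reach the counter. Reseeding injured survivors could also produce the worsening trend.

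The stock's history is another difference, since only the E8 cells change medium on entering suspension. That could depress the first passage, but simple adjustment should ease with time, so it is a less convincing explanation for continued decline. Nutrient depletion, acidification and oversized aggregates are plausible too, but your logs should expose them without further experiments.

Growth factors could really be limiting, because FGF2 decays at 37 °C and you feed only once in six days. However, that would show weaker support under this feeding schedule, and the final count cannot distinguish it from harvest loss. A supplement screen using the same harvest would inherit the ambiguity.

I am fairly confident that the result would show lower usable yield, but attributing it to growth risks solving the wrong problem. Before trying supplements, I would add one measurement. At each harvest, take a well-mixed sample before settling, lyse the aggregates directly, and count nuclei on the NucleoCounter. Compare the implied vessel total with the total recovered after pelleting. If the gap between media largely appears during harvest, work on dissociation and quenching. If it is already present beforehand, including at the first passage, your reading is reasonable for this stock and schedule, and supplements become a sensible next test.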